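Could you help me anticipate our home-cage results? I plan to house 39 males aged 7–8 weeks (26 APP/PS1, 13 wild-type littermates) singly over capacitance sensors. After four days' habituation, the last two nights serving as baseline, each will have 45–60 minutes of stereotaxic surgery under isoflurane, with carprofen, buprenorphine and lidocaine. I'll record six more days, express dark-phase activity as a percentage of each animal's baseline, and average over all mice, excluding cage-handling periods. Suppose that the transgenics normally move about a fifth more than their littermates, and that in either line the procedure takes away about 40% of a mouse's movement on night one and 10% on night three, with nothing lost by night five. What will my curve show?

You should see activity fall to about 60% of baseline on night one, climb to about 90% on night three and return to 100% by night five.

Could averaging two genotypes distort that, especially when the more active one supplies two thirds of the mice? It could if they lost different fractions of their activity, since the mean would then lean towards the transgenics. On your assumptions they lose the same fraction, and dividing by each animal's own baseline removes the difference in starting level. A wild-type mouse going from 100 units to 60 and a transgenic going from 120 to 72 both score 60%. Any mixture of the two also averages 60%, so the 26 to 13 split has no effect.

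The pooled curve will therefore represent both lines faithfully. Allowing for ordinary scatter, expect a sharp dip on the first night, roughly 75% on night two and 95% on night four if recovery is smooth, and a plateau at baseline on nights five and six.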